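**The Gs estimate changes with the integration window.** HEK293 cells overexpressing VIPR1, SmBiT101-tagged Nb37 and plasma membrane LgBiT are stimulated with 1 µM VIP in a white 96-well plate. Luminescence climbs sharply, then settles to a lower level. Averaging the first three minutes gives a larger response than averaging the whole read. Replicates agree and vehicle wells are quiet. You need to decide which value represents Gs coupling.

**Likely cause:** VIPR1 also activates Gq/11, which adds a brief, early burst of Nb37 recruitment. Both windows include it, and vehicle correction leaves it intact.

**Remedy:** Repeat the assay after 30 minutes at 37°C in 1 µM YM-254890, leaving this Gq/11 inhibitor in the wells throughout. Run 0.1% DMSO alongside. Within each pretreatment, divide wells by their baselines and take VIP minus vehicle. Report the inhibitor-resistant response as Gs, and compare its full trace with the DMSO trace before choosing a window.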